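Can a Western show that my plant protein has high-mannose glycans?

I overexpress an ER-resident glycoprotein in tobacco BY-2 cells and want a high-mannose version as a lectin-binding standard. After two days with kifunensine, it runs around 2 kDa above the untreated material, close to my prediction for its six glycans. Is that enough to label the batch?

Not yet, because an uncleaved signal sequence would add similar mass. Overexpressed mammalian EDEM1 can remain shifted after prolonged kifunensine even once deglycosylated, possibly through delayed signal cleavage. Whether plant proteins do this is uncertain, so check yours. Run both denatured preparations with and without PNGase F, digests adjacent. Confirm complete digestion, since plant core α1,3-fucose blocks the enzyme. If the gap closes, as expected with efficient cleavage, glycans explain it. If it remains, something besides mannose contributes, and only the lost portion of the gap counts as glycan.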